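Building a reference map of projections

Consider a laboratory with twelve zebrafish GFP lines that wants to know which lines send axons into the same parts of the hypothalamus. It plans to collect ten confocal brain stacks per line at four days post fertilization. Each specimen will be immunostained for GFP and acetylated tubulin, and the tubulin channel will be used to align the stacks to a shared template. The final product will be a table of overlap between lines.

An overlap table depends on good alignment, which requires complete brains with visible ventral tracts. In whole larvae, the eyes, jaw and gills obscure those landmarks. Removing them manually after paraformaldehyde fixation would take some ten hours for this collection.

Bulk isolation avoids that labor. Anesthetized larvae from each line are fixed overnight at 4°C in 2% trichloroacetic acid, prepared in phosphate-buffered saline (PBS) with 1% Triton X-100 (PBST). They are washed in PBST and rocked for 10–20 minutes in PBS containing 1 mg/mL collagenase. At the first sign of disintegration, or at 20 minutes, several PBST washes end the digestion. When the dish is gently swirled, the bodies crumble and leave the brains intact.

Both markers stain well afterward, although other antigens may not, and bright-field images are too indistinct to guide alignment. Preservation relative to dissection has not been measured, so a small pilot should confirm that commissures remain continuous and the hypothalamus stays attached. Only brains passing those checks are registered, averaged by line and used to calculate overlap.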